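Even with a cytometer's ultraviolet laser off, the inhibitor trans-Ned 19 can shine into the green reporter channel. Negative cells then cross the threshold set on vehicle controls, giving a reproducible but false rise in positives.

Background can also fall. Bacteria can bleach wood hydrolysate medium, probably by degrading its components, and the fading conceals their growth in optical density readings. Each instrument confuses a changed background with a changed target.

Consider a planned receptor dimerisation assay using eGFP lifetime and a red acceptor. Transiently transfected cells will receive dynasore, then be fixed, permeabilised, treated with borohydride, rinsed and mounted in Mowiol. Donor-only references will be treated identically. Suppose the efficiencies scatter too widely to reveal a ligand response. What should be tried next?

Here too, an additive accompanies the label into the instrument. Stray light distorts weak signals most, so unequal labelling produces unequal errors. Dynasore corresponds to the cytometry inhibitor, and dim cells would seem to have the most dimers.

Dynasore emits green and red light, can persist through this processing into the mountant, and can drag apparent lifetime from about 2.0 to 0.7 ns. Matched controls rescue a cytometry threshold, but cannot reliably correct lifetimes when the drug's photon fraction differs between cells.

Before adding replicates, therefore, mount cell-free, untransfected and donor-only wells with drug or vehicle. Look for diffuse raw signal and shortened donor lifetimes. If these appear, try dynamin knockdown, and require acceptor anisotropy to fall along with lifetime.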